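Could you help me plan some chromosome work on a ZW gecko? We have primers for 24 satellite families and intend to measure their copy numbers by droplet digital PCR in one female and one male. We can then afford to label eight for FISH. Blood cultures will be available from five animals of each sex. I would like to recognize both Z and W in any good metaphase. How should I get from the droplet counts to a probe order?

Label only four at first: the family with the highest female/male ratio and three highly or moderately abundant families near 1, with your most abundant among the candidates.

Droplet counts, like read counts, add up copies wherever they lie. However precise they are, they cannot reveal a repeat that occupies opposite arms of Z and W. Autosomal copies also pull ratios toward 1, while an autosomal difference between your two geckos can produce the top score. Each failure is known chiefly from a single frog satellite, so I can't say how often to expect it in geckos.

Hybridize all four probes to all ten animals, making sure these include the PCR pair. Record the arm and strength of each signal, and keep probes whose Z/W difference repeats across animals.

Among the other biased families, try the most abundant in each direction first. Hold on to rare ones with ratios of at least 2 or no male counts, since such families give W-exclusive probes in a fish.

Should only the biased probe succeed, continue down that biased shortlist. Should it prove autosomal, or an unbiased probe succeed, commit a good part of your second order to abundant families regardless of ratio.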